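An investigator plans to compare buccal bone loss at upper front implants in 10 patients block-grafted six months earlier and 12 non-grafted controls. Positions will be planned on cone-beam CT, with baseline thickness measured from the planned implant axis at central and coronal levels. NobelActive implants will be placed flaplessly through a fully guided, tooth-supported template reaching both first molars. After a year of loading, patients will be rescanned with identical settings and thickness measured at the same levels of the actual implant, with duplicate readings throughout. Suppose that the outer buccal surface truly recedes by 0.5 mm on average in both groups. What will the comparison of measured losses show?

The comparison should show similar losses, roughly 0.5 mm in each group, with no convincing difference between them.

Because the reference changes from the planned to the actual implant, any buccal placement error adds to the apparent loss, and any palatal error subtracts from it. Mimicking a graft effect would require implants to drift consistently further in one group. Both groups use the same implant and a well-supported template that guides drilling and insertion, and that control is best near the coronal and central levels measured. Placement error should therefore mainly add scatter, perhaps separating the means by roughly 0.2 mm by chance, while any shared drift cancels in the comparison.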